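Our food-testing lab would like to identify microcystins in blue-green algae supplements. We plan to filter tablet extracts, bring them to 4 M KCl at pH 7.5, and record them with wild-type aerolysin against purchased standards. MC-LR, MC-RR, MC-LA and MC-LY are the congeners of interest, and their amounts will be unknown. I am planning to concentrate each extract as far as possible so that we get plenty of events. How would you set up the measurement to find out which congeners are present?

Hold off on concentrating until you have seen a trace. Too much microcystin gives two-level blockades in this system, making identification difficult and often leaving the current blocked. It takes only 50 nM MC-LY, while MC-LR does it at 2 µM. The effect is known for standards, and filtered lake water works undiluted with 25 nM MC-LR plus 20 nM MC-YR. Tablet extracts are a different material, so check yours as follows.

1. Record references in symmetric 4 M KCl at pH 7.5. Use 50 nM for MC-LR, MC-RR and MC-LA, and 25 nM or less for MC-LY. These show you what usable events look like.

2. Use 160 mV for both references and extracts, because your panel includes hydrophobic MC-LY. The four standards have distinguishable depths at that setting. Mark both MC-RR populations, since it splits in two at 140–200 mV.

3. Record the unconcentrated extract and read the raw current. Count the events that are stepped or fail to clear, and divide by the total number of events.

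4. Dilute the extract with the same 4 M KCl buffer and repeat at the same voltage. This is the most important step for an unknown. Plain water would change the salt as well and confuse the comparison.

5. If the fraction falls, work at the lower concentration. If both recordings show single-level events that clear, the extract needs no dilution. If the steps remain, don't assign congeners from those events.

6. If you have only a few clean events that end promptly, try a longer run. Scarcity by itself is no evidence of overload, and you shouldn't expect dilution to improve the count.

7. Compare the depths from the clean recording with your references.

Take routine concentration out of the protocol, and let a recording before and after dilution set the loading for each product.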